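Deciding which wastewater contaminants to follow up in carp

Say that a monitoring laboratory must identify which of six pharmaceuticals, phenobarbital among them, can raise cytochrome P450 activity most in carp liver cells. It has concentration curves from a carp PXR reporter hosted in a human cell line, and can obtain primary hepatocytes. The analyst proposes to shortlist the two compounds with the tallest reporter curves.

This shortlist could omit the strongest inducer. Fish PXR reporters in human cells can indicate the right concentrations yet rank maximal enzyme induction wrongly. This has not been established for carp, but it justifies checking before discarding candidates.

Use the reporter to choose starting ranges, then treat carp hepatocytes with all six compounds for 48 hours, controlling for vehicle and viability. Do not score phenobarbital as inactive until you have reached about 3 mM. Assay the enzyme activity of interest, and shortlist the two with the largest hepatocyte maxima.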